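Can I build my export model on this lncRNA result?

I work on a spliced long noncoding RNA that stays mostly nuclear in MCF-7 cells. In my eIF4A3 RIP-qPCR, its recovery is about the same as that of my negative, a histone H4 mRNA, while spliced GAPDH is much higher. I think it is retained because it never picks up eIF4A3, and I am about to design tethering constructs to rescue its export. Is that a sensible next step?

Best answer: Hold off on the constructs, because matching H4 does not establish that eIF4A3 is absent. Both eIF4A3 and Casc3 crosslink above control levels to single-exon RNAs, including the histone class. Your lncRNA and H4 could both be modestly bound.

Repeat the experiment with one lysate split three ways: input, anti-eIF4A3, and the same amount of matched IgG. Run all your primer pairs on each, adding another intronless mRNA and no-RT wells. Work out 100 × f × 2^(Cq_input − Cq_IP), where f is your input volume over the volume that went into each IP. The number your model depends on is the lncRNA's eIF4A3 recovery divided by the lncRNA's IgG recovery.

If that is consistently above 1 and specific recovery drops after a verified eIF4A3 knockdown, "never picks up" is wrong, although reduced binding remains possible. Use the knockdown's own input, since RNA abundance can shift.

People do get differing results with intronless controls, so H4 might be clean in your hands. Put it through the same two tests to find out.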